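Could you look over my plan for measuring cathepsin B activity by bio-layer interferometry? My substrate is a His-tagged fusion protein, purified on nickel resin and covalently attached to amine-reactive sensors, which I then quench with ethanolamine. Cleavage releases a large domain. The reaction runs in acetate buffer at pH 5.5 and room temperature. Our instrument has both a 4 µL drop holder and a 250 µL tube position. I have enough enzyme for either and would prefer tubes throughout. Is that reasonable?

Yes, use tubes. Drops become important at pH 5.5 when a His tag is what holds the substrate on Ni-NTA. Acid weakens that attachment, so protein leaches in a tube and mimics cleavage, whereas net loss essentially stops in a drop. Your substrate is attached covalently, and its tag plays no part in retaining it. Wash off unattached protein, record a baseline in reaction buffer, and move into a tube of enzyme. Fit the early linear decline, subtract the buffer blank's rate as usual, and compare runs at equal loading.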